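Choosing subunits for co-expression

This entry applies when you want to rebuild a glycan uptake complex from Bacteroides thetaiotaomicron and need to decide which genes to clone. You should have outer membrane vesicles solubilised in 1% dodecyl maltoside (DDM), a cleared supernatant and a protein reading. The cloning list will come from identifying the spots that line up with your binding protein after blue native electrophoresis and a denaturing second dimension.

1. Reserve some extract as a control, because evidence for this wash is only qualitative.
2. Dilute the remainder about tenfold in cold native buffer containing 0.5% DDM. Cleared extracts can still smear, possibly from solubilised lipid, leaving subunits off your list.
3. Reconcentrate to the starting volume on a 100 kDa ultrafilter, which retains complexes without greatly concentrating DDM.
4. Remeasure protein so that loads match, add Coomassie G-250 and run both samples.
5. Choose genes from compact, aligned spots, since streaks cannot show which proteins travel together.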